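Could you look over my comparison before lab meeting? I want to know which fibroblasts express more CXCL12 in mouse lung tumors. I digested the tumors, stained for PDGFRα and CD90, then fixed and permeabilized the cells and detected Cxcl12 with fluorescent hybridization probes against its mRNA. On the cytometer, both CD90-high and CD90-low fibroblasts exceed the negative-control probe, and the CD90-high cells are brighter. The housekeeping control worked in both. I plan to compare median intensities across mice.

Your plan is sound. Permeabilized cells can mislead when an antibody detects CXCL12 protein, because chemokine captured on the surface then counts alongside chemokine made within. Your probes detect mRNA, so bound protein contributes nothing, and you do not need a surface-only aliquot.

Gate the subsets consistently, subtract each one's negative-probe median from its Cxcl12 median, and compare the corrected values as pairs within each mouse. If the difference holds across animals, report that CD90-high fibroblasts contain more Cxcl12 transcript per cell.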